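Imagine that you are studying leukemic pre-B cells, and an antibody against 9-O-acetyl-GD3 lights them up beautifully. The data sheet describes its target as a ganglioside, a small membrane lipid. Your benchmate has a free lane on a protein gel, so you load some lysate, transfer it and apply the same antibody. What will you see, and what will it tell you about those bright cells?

Most people predict nothing, because the lipid is so small. But you should expect many bands. Antibodies such as D1.1 recognize sugars, proteins carry similar sugars, and their 9-O-acetyl sialic acid can survive both gel and transfer. Look around 75 kilodaltons, and around 100, where the band is attributed to sialylated nucleolin. The evidence across cell lines is thin, so pull down nucleolin and blot it yourself. Your bright cells may thus be showing you protein as well as lipid. To establish the ganglioside, extract lipids without base and use mass spectrometry.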